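To find how much alginate a seaweed yields, a chemist adds calcium chloride to an extract and weighs the precipitate. Other polysaccharides come down too, so after a mild extraction the weight can far exceed the alginate present.

To score a rehydration drink, a physiologist subtracts urine from intake. Water lost in stool then counts as retained, flattering concentrated milk drinks that are poorly absorbed. Both methods name a mixed total after one of its contributors.

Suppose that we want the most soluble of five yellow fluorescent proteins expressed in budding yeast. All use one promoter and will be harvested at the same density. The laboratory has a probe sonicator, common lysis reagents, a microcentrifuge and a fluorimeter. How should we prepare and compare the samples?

A supernatant, like the precipitate, holds whatever the procedure sends there. Its unwanted contributor would be aggregated protein, which can still fluoresce. With E. coli, sonication can shift such material into the supernatant, probably by fragmenting it, so that poor variants look soluble. Results differ among laboratories, and in yeast this is only a suspicion.

Sugar analysis can sort out a seaweed precipitate, but both contributors here are the same protein, so the extraction must change. Use a mild detergent reagent suited to yeast, as B-PER is to bacteria, without sonication. Spin above 20,000 × g for 10 minutes, resuspend the pellet to equal volume, and calculate the supernatant's share of the combined fluorescence.

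Validate this by lysing split cultures both ways, with mEGFP as a soluble control. If it extracts poorly, improve lysis throughout. Once it extracts fully by both methods, suspect any variant that needs sonication.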